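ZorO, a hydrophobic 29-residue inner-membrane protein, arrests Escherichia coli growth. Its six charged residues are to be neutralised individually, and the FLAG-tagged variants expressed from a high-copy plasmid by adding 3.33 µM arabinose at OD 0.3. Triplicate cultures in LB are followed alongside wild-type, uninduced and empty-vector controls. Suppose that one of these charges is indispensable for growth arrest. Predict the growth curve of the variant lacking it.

The FLAG tag deserves a look first, because it adds seven charged residues to a peptide that has only six. It could alter insertion or partly compensate for a lost terminal charge. However, it is the same in every variant and is unlikely to replace a precisely positioned side chain. Arrest by the tagged wild type will show that it is tolerated.

The arabinose is too dilute to matter as food, but it may induce cells unevenly or be consumed, allowing late regrowth. Your wild-type curve will show how long the comparison remains useful.

A substitution could also reduce accumulation or membrane delivery. That would mimic loss of a functional charge, but it would not change the predicted curve. A FLAG blot of membrane fractions would be needed before assigning the residue a direct role.

I expect the variant to keep growing through induction at OD 0.3 and reach a normal stationary-phase density, closely following the empty-vector and uninduced cultures, perhaps with a slight expression burden. The wild type should flatten within roughly an hour and remain well below them.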